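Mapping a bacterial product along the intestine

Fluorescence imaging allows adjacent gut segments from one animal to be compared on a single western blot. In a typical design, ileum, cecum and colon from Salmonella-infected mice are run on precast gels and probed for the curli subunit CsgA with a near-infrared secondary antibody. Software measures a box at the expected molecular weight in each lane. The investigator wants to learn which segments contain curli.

An empty box can mislead on any imager, because tissue curli may remain in the well after one formic acid treatment. Subject each segment's SDS-insoluble pellet to three cycles of fresh 90% formic acid, freezing (−80°C, 1 hour) and lyophilization (24 hours), using a hood and acid-compatible apparatus. Transfer and scan the wells along with the monomer (15–17 kDa) and dimer regions. Fluorescence confined to a well, and absent from uninfected tissue, warrants further cycles. As supporting evidence is sparse, verify release for each segment by comparing zero, one and three cycles.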